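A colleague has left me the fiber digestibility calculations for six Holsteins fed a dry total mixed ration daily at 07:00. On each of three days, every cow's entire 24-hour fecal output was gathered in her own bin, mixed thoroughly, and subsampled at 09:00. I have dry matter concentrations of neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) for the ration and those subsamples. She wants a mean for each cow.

Each subsample came from a whole day's feces, thoroughly mixed, so 09:00 is merely when somebody filled the jar.

That hour would worry me if these were fresh grab samples. In cows given a dry ration once each morning, fecal uNDF240h tends to be low for the first four hours after feeding and near its peak at twelve, and calculated fiber digestibility moves with it. A grab taken two hours after delivery would probably read low, and I would want an 8-hour sample or a 12- and 24-hour pair instead.

Here, the bin already holds the feces from every part of that cycle, in the proportions the cow produced them. There is no time-of-day bias to allow for and no reason to collect again.

I will use the ordinary calculation: NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Then I will average the three days for each cow and send her the six means, noting that they come from mixed 24-hour collections.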